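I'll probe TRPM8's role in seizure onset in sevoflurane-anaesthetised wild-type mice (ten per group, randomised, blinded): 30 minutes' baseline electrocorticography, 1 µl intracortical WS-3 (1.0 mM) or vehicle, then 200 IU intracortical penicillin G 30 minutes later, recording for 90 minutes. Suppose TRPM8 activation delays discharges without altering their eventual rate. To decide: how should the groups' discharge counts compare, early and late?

A delay with an unchanged eventual rate should give fewer discharges in WS-3 mice early on, and similar counts per interval once both groups reach their plateau.

Sevoflurane could complicate this because it alters cortical excitability and can suppress discharges. To change the comparison, though, it would have to silence the focus or differ systematically between groups. A local 200 IU dose of penicillin is a strong stimulus that should produce discharges at ordinary maintenance depth, and both randomised, blinded groups get the same anaesthetic. Any shift it causes in onset is shared.

The expectation therefore holds. Counted in five- or ten-minute bins, vehicle mice will start discharging first, with the WS-3 curve rising later to meet theirs. Late bins will match, provided the delay is well short of 90 minutes. Cumulative counts will stay lower with WS-3 by roughly the delay multiplied by the plateau rate, because the missed discharges are never made up. I'll use latency to first discharge as the primary measure and compare early and late bins separately.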